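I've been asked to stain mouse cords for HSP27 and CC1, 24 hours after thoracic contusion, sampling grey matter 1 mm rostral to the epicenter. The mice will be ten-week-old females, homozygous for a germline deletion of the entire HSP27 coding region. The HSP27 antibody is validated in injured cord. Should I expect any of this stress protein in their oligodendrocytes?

One marker will be naming cells in freshly damaged tissue, which gives me pause. When a new state spreads a label to other cells, their contents get attributed to the wrong type. Near a day-old contusion, grey matter neurons can turn CC1-positive, so neuronal protein can pass for oligodendrocyte protein.

That may well put neurons among my selected cells. To mislead me, though, they would have to bring HSP27 with them, and no cell in these mice can make it. Any mixture of neurons and oligodendrocytes gives the same answer. I'll run the ordinary double stain and expect only background in the HSP27 channel.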